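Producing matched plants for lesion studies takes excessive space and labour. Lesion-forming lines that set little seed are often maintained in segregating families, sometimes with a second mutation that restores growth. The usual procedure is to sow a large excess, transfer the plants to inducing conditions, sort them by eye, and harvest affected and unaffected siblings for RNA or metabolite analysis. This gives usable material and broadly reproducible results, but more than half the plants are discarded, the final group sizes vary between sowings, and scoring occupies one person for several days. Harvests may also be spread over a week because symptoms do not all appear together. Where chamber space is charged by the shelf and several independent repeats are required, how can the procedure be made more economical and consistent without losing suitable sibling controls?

Identify the genotypes before induction, so that only the plants you need occupy the chamber.

1. Sow densely, genotype seedlings by PCR on a crude leaf extract, and transplant fixed numbers of mutants and wild-type siblings. For a recessive, 64 seedlings give about 16 of each homozygote, usually enough for 12. Sample all plants alike and allow a week for recovery, since wounding affects defence responses.
2. Where a suppressor is involved, use parents homozygous for one mutation and heterozygous for the other. This gives one double mutant in four instead of one in sixteen. Choose which to fix according to the sibling control required. A normally recessive suppressor can act dominantly, so test whether its heterozygotes form lesions under your conditions. In Arabidopsis atips1, one sid2 allele can prevent lesions, leaving only a quarter of the family affected and two thirds of the clean plants heterozygous. Other lines may differ, but until you know, plan on a quarter affected and genotype clean plants before calling them double mutants.
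3. If permissive conditions restore fertility, bulk homozygous mutant and wild-type siblings side by side. Their progeny need no sorting, which is the cheapest option, but check them once against a segregating family.
4. Induce at one age, randomise genotypes within trays, and harvest at fixed intervals after transfer, at the same time of day. Use a small pilot to choose one point before lesions and one after. Record severity from photographs, since selecting by symptoms confounds genotype with disease stage.

For long-term use, a tightly linked fluorescent seed marker allows sorting before sowing. If the mutation is unidentified, use flanking markers. Trial the new scheme alongside one ordinary sowing, and keep independent repeats as separate sowings.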